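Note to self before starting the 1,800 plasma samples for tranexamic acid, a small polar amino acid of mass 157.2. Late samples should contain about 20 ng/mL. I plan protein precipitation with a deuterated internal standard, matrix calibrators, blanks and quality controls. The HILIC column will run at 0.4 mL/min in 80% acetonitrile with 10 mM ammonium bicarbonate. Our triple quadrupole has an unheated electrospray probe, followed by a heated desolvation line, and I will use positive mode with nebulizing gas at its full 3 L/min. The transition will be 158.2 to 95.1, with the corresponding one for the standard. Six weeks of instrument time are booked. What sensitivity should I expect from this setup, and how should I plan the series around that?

Let's see what 20 ng/mL means at the source. Assuming fourfold dilution on precipitation and a 2 µL injection, you load 10 pg. A triple quadrupole can often quantify that, provided the analyte arrives as the ion you select. So what separates your setup from one that comfortably reaches a few ng/mL?

Bicarbonate gives a higher pH than the usual formic acid, but the amine has a pKa above 10 and ammonium can donate protons, so I doubt charging is the obstacle. Carbamate formation is possible, but should be limited and reversible. Plasma suppression will cost some signal, though your internal standard and matrix calibrators cover the resulting bias.

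The high acetonitrile content ought to help, since it evaporates easily. But it also surrounds a small, exposed primary ammonium group with a good hydrogen-bond acceptor, and I know from general electrospray chemistry that such ions readily retain acetonitrile. You are spraying 0.4 mL/min without probe heating, with no more nebulizing gas available. Much of the drug could therefore reach the first quadrupole as the adduct at 199.2 and be discarded.

Would the desolvation line strip it? It might, but transit is brief and solvent vapor travels along with the ions, so I wouldn't rely on it. The deuterated standard would form the same adduct, leaving ratios looking healthy at high concentrations while late samples sink into noise. Tuning only on 158.2 would never reveal why.

My rough expectation for the written transition is a quantification limit in the tens of ng/mL, making 20 ng/mL marginal. I think substantial adduct formation is more likely than not, although its extent needs measuring.

Spend the first days scanning precursors in the real mobile phase at full flow, then optimizing 199.2 to 158.2 and 199.2 to 95.1 alongside your original transition, with matching channels for the standard. Compare them in several plasma lots, blank and spiked at 5 to 20 ng/mL, and start the 1,800 samples once one validates at 10 ng/mL or below. My bet is on the adduct.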